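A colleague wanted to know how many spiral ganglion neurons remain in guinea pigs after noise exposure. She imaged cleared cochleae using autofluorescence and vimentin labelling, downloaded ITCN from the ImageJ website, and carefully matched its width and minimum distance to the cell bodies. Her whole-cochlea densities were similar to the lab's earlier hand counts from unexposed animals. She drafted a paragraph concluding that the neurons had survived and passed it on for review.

The similarity could conceal real loss. That ITCN version reportedly lacks a threshold setting, runs at 0.0 and gives roughly 1.6 times the manual count, even with suitable size settings. She should confirm that the field is missing, then rerun the images in the UC Santa Barbara version at threshold 0.1. Failing that, she can multiply her whole-cochlea means by 0.63. Support for this factor is thin, so she should have identical areas from every turn counted blind by hand and prefer her own ratio of manual to automated totals.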